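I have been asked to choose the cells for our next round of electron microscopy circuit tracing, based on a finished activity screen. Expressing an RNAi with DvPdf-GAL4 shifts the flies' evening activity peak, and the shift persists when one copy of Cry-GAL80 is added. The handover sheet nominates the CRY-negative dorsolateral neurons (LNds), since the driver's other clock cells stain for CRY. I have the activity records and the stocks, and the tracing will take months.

Before I commit, I need to know where the RNAi was still expressed. The sheet assumes that containing CRY means being repressed, but GAL80 has to bind GAL4, and a strongly driven cell can escape.

With this pairing, one Cry-GAL80 copy shuts off the fifth small ventrolateral neuron (s-LNv) and the CRY-positive LNd. The four PDF-positive s-LNvs keep expressing although they contain CRY, and the CRY-negative LNds apparently do too. So the shift could still come from PDF neurons, and I might trace the wrong circuit.

That pattern rests on qualitative imaging, and too little GAL80 is the likely but unmeasured explanation, so I will check our stocks. I will image GFP with and without Cry-GAL80, co-staining for PDF and PER. I will score fibres too, especially the PDF-positive dorsal projection, because cell counts vary.

Then I will add Pdf-GAL80, which does block this driver in PDF neurons, image again and repeat the activity assay. If the shift survives with only the CRY-negative LNds labelled, I will trace them. If it disappears, PDF neurons go on the list.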